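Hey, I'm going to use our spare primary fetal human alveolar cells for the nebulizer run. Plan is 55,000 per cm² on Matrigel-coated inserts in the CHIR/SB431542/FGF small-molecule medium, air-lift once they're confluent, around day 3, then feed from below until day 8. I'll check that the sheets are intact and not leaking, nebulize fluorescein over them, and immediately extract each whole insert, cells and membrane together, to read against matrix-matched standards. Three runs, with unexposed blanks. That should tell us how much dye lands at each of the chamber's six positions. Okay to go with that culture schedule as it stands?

My first thought is whether these cells will be properly alveolar by day 8. Fetal cells can shift identity in culture, and five days at an air interface in that medium may not give you a mature epithelium. But you are measuring how much dye lands at each position, so the sheet is serving as a collecting surface. Its differentiation state should have very little bearing on that.

So could dye land and then go uncounted? Fluorescein could cross a leaky sheet into the basal medium, but you are checking integrity and extracting immediately. Dye that enters the cells or binds the Matrigel or membrane stays in the material you extract. Its fluorescence depends on pH and can be affected by the lysate, which your matrix-matched standards should account for.

Could you instead see a signal, or a positional pattern, that didn't come from deposition? Cells, coating and medium contribute some background, and the unexposed blanks cover that. Differences in cell number or surface wetness might change uptake, but should barely change the total recovered from a whole insert. Three runs will give you a reasonable first view of whether any pattern repeats.

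That leaves the chance that spare primary cells reach confluence late or lose their seal after the air-lift. The seeding density is reasonable, you are lifting on confluence rather than by the calendar, and your leak check would catch a failed sheet before it affected the data.

Yes, keep the culture schedule as it stands. I'm confident it is adequate for mapping deposition across the six positions.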